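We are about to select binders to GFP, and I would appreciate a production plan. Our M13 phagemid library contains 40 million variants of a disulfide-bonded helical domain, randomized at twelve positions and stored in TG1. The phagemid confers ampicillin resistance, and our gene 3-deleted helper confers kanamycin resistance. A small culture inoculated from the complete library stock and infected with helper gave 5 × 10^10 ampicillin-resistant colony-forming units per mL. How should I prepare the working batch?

Go ahead with ordinary superinfection. Libraries of this type sometimes yield several logs less phage than their parent scaffold, perhaps because particles carrying harmful variants enter other producer cells through F pili. That is a concern when the library titers poorly or only the parent has been tried. Your pilot used the complete library and gave a healthy yield. Moving it into F-negative cells carrying helper DNA would therefore add an electroporation, and a chance to lose clones, for no demonstrated benefit.

Thaw enough viable cells to cover the 40 million clones at least tenfold. Grow them to mid-log phase, then use the same helper ratio, medium and overnight conditions as before. Pellet the cells and titer the supernatant on fresh TG1.

Copies per clone equal titer × volume / library size, so 1 mL at your pilot titer supplies about 1,250. You can buffer and block that supernatant and pan it directly. Check display separately, because a good particle count does not show that the domain is present and folded.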